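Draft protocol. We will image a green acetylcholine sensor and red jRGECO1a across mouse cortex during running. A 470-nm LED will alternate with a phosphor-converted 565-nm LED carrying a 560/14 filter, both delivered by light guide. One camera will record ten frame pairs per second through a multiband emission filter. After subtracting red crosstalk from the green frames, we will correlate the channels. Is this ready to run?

Comments. The draft identifies each signal solely by the light used to excite it, while the detector accepts both colours. In any such measurement, whatever else lights up is credited to the intended molecule. Protein spectroscopists meet this when light chosen for tryptophan also raises another glow, probably from ionized tyrosine, making a buried residue seem exposed.

Our second emitter is the green sensor. If it shines during red frames, it will dilute red ΔF/F and put its own fluctuations into both channels, so we could overstate the coupling between acetylcholine and calcium.

It barely absorbs at 565 nm, but this type of LED also emits near 425 nm, where a narrow filter may no longer block. The size of the leak has to be measured on our rig, so add these steps before starting.

1. Fit a 450-nm longpass filter in the 565-nm excitation path.
2. Image a green-only specimen under that LED with and without the longpass. A drop beyond ordinary transmission loss reveals a leak.
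3. Leave the filter in, and use red frames for subtraction or correlation only once they are clean.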